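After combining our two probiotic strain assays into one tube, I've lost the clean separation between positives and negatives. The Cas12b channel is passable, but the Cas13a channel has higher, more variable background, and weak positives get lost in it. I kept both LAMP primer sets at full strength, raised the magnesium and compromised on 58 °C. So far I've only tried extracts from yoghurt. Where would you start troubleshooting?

I'd start with the magnesium and primer load, which together favour nonspecific LAMP products that can be transcribed and raise Cas13a background. Halve both primer sets and try 6, 7 and 8 mM total magnesium, using purified DNA, weak positives and several blanks. Then compare 58 and 60 °C, checking that transcription holds up.

On the same plate, incubate yoghurt extract with RNA reporter alone. Rising signal means RNases, so dilute tenfold or column-purify.

Also run the Cas12b strain alone without Cas13a, since activated Cas12b cuts RNA reporters in some setups, though not all. If that channel rises, exclude dye bleed-through with single-dye wells. For cleavage by AapCas12b, try a poly(U) reporter, which it tends to spare, with HheCas13a, first verifying that enzyme's one-pot signal.

Choose conditions by the gap between weak positives and blanks, trying earlier reads too. If they still overlap, return to two tubes.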